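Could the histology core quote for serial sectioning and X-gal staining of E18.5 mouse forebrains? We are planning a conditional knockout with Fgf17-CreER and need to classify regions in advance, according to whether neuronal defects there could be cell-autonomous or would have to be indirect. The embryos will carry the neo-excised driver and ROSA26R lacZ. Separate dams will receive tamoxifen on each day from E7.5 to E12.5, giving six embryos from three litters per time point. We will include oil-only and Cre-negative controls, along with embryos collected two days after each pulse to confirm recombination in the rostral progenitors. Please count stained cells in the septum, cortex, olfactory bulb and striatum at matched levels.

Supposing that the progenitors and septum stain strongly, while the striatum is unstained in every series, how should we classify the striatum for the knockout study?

An unstained striatum could mean that no recombined cells settle there, or that they do and fail to turn blue. Calling a defect necessarily indirect depends on telling these apart.

I can set aside failed induction, because the early embryos and the septum would stain strongly. Six daily pulses make a missed window unlikely within the period tested, and removing neo reduces the concern about a weakened driver. Staining sections should also avoid the poor penetration that can leave the center of a whole brain blank.

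What concerns me more is which striatal cells the reporter can show. X-gal requires each descendant to keep making enough enzyme at E18.5, and ROSA26 lacZ need not be equally detectable in every differentiated neuron, although results on this differ between labs. Blue progenitors and septum do not establish that for the striatum, while the oil-only and Cre-negative controls test only for unwanted staining. The striatum also contains mostly projection neurons from the lateral ganglionic eminence, alongside a small number of interneurons from more medial sources. Those interneurons, including the cholinergic ones, seem to me the likeliest descendants of a rostral domain near the septum. With 36 serially sectioned embryos, I doubt we would miss a regular contribution by chance, but weak expression in those cells would hide it in every series. Descendants that arrived and died before E18.5 would also be missed, although complete loss seems much less likely.

I can test the reporter directly with embryos in which the same ROSA26R allele has been recombined in the germline. Every cell then carries active lacZ, so any unstained neuronal population marks a blind spot. I would quote for your series plus a few such E18.5 brains, processed identically, with Nkx2.1 co-labeling so that blue projection neurons do not conceal unstained interneurons.

Until that control is read, I would classify the striatum as having no detected lineage contribution, with autonomy unresolved. If both projection neurons and interneurons stain well in the control, I would be fairly confident in classifying striatal defects as indirect for tamoxifen given from E7.5 to E12.5.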